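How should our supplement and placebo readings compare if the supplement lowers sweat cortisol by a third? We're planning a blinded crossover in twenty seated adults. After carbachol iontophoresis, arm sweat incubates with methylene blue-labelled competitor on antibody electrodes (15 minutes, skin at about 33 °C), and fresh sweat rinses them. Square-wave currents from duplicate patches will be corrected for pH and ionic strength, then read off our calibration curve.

Because this is a competitive assay, the current runs opposite to the concentration. Less cortisol leaves more antibody sites for the labelled competitor, so more methylene blue remains after rinsing and the peak grows. The response is roughly sigmoidal against log concentration, so the size of the effect should be judged after conversion through your curve.

Antibody binding and electron transfer also depend on temperature, which your corrections don't cover. To mimic or hide a one-third fall, though, skin temperature would have to differ consistently between supplement and placebo visits, probably by several degrees. Arm skin under a patch in seated people typically varies by roughly a degree or so, and both visits share the same carbachol stimulation and 15-minute incubation. Each person's tendency to run warm or cool drops out in the crossover, while day-to-day fluctuations add a little scatter without favouring either treatment. Any temperature difference between standards and skin is also shared, and would affect absolute values much more than their ratio.

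You should therefore see higher peak currents on the supplement, converting to cortisol concentrations about two-thirds of placebo within the curve's working range. For example, someone reading 9 ng/mL on placebo should read about 6 ng/mL on the supplement. Individual pairs will scatter, so average the duplicate patches and compare log concentrations within each person. The geometric mean supplement-to-placebo ratio should be near 0.67.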